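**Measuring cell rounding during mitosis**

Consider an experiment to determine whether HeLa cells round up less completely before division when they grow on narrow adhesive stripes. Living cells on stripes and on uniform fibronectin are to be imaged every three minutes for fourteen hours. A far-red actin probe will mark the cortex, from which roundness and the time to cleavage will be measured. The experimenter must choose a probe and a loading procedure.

The familiar choice, SiR-actin, deforms the cortex being measured. HeLa cells develop blebs and bright actin aggregates within six hours, even at 100 nM, and as early as one hour when verapamil is included. Poor rounding could then be wrongly attributed to the stripes. SiR-XActin largely avoids these changes and does not significantly alter division timing. For this experiment, incubate both cultures with 1 µM SiR-XActin for about two hours without verapamil, then image with excitation near 652 nm, leaving the probe in the medium throughout.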